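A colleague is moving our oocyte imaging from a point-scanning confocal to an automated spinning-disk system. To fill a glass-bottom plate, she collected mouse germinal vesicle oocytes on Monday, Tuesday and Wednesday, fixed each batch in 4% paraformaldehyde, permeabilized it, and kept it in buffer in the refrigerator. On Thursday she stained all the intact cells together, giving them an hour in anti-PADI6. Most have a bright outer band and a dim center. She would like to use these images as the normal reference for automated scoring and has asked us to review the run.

These images should not become the reference yet, because every batch waited at least a night before meeting the antibody. In paraformaldehyde-fixed oocytes, that delay can give cytoplasmic lattice proteins such as PADI6 and MATER a false cortical ring, even when the stain itself is short. Incompletely fixed protein probably moves, although this is unproven. Any microscope will record the result, and neither extra detergent nor overnight antibody will cure it.

She should stain each batch on its collection day.

1. Fix fresh oocytes in 4% paraformaldehyde for 30 minutes and wash.
2. Permeabilize in 0.5% Triton X-100 for 30 minutes.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum.
4. Move straight into primary antibody for one hour at room temperature.
5. Wash, apply secondary for one hour at room temperature, wash again, and mount.

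If she needs a break, cells can spend one night in buffer at 4 °C after the primary. Should a long primary ever be unavoidable, fixation in 10% neutral buffered formalin saves part of the interior signal, more for PADI6 than for MATER.

For scoring, she should draw profiles across unsaturated equatorial images and divide mean cortical intensity by mean interior intensity, leaving out the nucleus. At this stage the ratio should be near one. Any remaining rim needs confirmation in paraffin sections or cryosections, where antibody reaches the interior directly. A normal tubulin or MSY2 channel cannot vouch for PADI6, since those targets are much less affected.

The supporting evidence is thin, other laboratories have had mixed results, and one hour is simply a condition that works. She should therefore split her next collection, stain half immediately and half after a night in buffer, and image both identically. A higher ratio after waiting would show that storage is creating the band.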